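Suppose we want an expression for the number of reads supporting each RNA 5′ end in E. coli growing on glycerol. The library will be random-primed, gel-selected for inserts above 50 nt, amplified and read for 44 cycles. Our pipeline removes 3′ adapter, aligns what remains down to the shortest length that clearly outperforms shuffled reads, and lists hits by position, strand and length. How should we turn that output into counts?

Begin with an insert of L bases. The sequencer starts at the base corresponding to the RNA 5′ end and reports 44 bases, of which min(L, 44) come from the insert. When L is below 44, adapter follows. This is common in such libraries despite the gel cut, and it causes losses when all 44 bases are required to match the genome.

Here, adapter is removed before alignment, and short inserts are retained wherever they map reliably. Removing bases from the 3′ end leaves the first base untouched. A 25-nt insert and a 100-nt insert from the same RNA end therefore report the same coordinate, and both are already in the output.

Ordinary counting follows. Each read supplies one unit of evidence, so a read with n locations supplies 1/n to each. For position p, strand s and aligned length k:

C(p, s, k) = Σ 1/n, summed over reads of length k starting at p on s.

Restricting the sum to n = 1 gives the unique-only count. Compute both directly from the pipeline's existing output.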